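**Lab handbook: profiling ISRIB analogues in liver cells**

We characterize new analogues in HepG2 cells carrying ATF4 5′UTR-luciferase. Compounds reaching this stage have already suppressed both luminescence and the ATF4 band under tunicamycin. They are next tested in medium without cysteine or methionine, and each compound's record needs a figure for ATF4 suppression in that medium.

1. Harvest fed and starved cells, with and without compound, for simultaneous luciferase and Western measurements. Agreement under tunicamycin does not validate the starvation assay.
2. Confirm that induction clearly exceeds noise, because starvation gives the reporter little range.
3. Score each assay as (starved − treated starved)/(starved − fed). Separate scores matter because ISRIB can eliminate reporter induction while only partly lowering ATF4.
4. Record both, but enter the Western score as ATF4 suppression. The gap is not established for HepG2 cells or analogues, so it must be measured.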